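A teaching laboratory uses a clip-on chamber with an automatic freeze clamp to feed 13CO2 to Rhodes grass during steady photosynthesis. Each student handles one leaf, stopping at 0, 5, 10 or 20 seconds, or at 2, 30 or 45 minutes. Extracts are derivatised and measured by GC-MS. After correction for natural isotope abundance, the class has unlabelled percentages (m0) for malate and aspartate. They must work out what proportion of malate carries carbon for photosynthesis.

**1. The usual calculation, 100 minus late malate m0, can overstate the answer. Why?**

Over many minutes, label probably reaches malate outside the C4 cycle too. Whatever the instrument, an extract mixes those molecules with photosynthetic malate, so even a perfect plateau supplies only an upper bound.

**2. What should the class calculate instead?**

They should regress malate m0 (y) on aspartate m0 (x), entering each leaf from 0–20 seconds separately. Aspartate acts as a clock because it is made from the same oxaloacetate and nearly all of it participates. The intercept estimates the malate remaining unlabelled when that clock runs out. The active percentage is therefore 100 minus the intercept, reported with a confidence interval. A hypothetical intercept of 80 would mean 20% is active.

**3. How far should they trust the result?**

It will be too low if active malate lags aspartate, and too high if much aspartate is inactive. Evidence across laboratories is inconsistent. They should confirm that aspartate m0 heads towards zero and compare both estimates, which could differ severalfold or hardly at all.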